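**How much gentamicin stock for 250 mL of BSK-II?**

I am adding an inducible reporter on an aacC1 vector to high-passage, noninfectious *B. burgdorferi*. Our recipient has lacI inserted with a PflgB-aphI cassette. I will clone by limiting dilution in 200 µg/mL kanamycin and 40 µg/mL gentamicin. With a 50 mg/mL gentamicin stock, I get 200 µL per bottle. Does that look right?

Your arithmetic is correct, but the target is too low for this recipient. PflgB-aphI can roughly quadruple the gentamicin concentration needed to stop growth, so cells without your vector may come through 40 µg/mL. Use at least 80 µg/mL, which is 400 µL per bottle, and keep the kanamycin as planned. Cells with aacC1 should tolerate far more. Evidence across strains is thin, so before transforming, inoculate your lacI recipient into 20, 40, 80, 160, and 320 µg/mL beside an aacC1 control. Go higher than 80 if the recipient remains motile or changes the medium's color there.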